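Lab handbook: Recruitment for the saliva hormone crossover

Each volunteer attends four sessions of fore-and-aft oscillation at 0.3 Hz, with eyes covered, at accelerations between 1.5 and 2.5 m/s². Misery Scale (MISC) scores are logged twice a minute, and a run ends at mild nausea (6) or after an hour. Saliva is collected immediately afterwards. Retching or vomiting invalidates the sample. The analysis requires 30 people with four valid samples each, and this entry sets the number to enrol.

Enrolling 31 or 32 would probably leave us short, because it assumes that ending at mild nausea prevents retching. The remaining steps of the scale can pass in under 30 seconds. Across four visits, expect to lose about a quarter of volunteers this way.

1. Decide whether vomiting is acceptable, since this governs everything else. If it is not, end runs at the first score of 5 or above, or at 4 when prevention takes priority over data. Neither precaution is proven, and both sacrifice samples taken during nausea.

2. If we keep 6, calculate enrolment as required completers/(1 − risk). Here, 30/0.75 = 40 before ordinary dropout. The evidence is limited, and losses could approach half, so seek approval for up to 60.

3. Describe vomiting as expected on the consent form. Allow for retching or vomiting in roughly 6–25% of single sessions, and stock cleaning supplies for the top figure. Almost everyone reaches 6 within an hour at these accelerations.

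4. Ask volunteers to announce every change at once, because the entire escalation can fall between two prompts.

5. Never prolong a run on the strength of a flat trace or forecast. Standard accumulation models level off by construction and miss late surges. Fit MISC = a·t^b against time t for each person. Forecasts are worst when b exceeds 1, although a smaller b does not show safety.

6. Keep the data from short runs. Final MISC divided by exposure time summarises a steady rise, and model fits extending to 3 give a useful indication of susceptibility. Fits ending at 2 do not.

7. Pilot before fixing enrolment, since these rates mainly reflect young, susceptible men. Record beyond the end of motion so that late events are captured, count them per person and per session, and lower the threshold if necessary. No events among n people still allows a risk near 3/n.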